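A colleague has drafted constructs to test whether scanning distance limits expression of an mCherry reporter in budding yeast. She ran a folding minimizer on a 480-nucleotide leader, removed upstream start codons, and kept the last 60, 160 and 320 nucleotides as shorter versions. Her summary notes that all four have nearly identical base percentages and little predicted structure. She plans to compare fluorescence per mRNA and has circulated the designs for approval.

The series needs revision, chiefly because equal base percentages do not mean equal motif counts. Expected copies are roughly length multiplied by the product of a motif's base frequencies, so her longest leader should contain about eight times as many as her shortest. Folding minimizers can enrich short cytosine-rich motifs that repress yeast initiation, and their buildup would look like a cost of distance. Her four leaders also begin differently, which may affect ribosome recruitment. How much each flaw matters is unresolved, so she should fix both.

She should begin by excluding known repressive motifs as well as upstream start codons, checking the ends and every junction. Lacking a list, she can disallow consecutive cytosines, an untested rule that eliminates both implicated motifs. The first 45 or so nucleotides and the start codon context should be identical throughout, with all extra length placed between them.

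Within those constraints, she should evolve the longest leader through rounds of mutation, penalizing pairing and rewarding variety in short subsequences until it is almost entirely unpaired. Pairing probabilities should come from a partition function covering leader, mCherry and 3ʹ UTR. Each shorter version needs its own folding check and a tally of composition, motifs and adenine-rich tracts, which can mildly raise output.

Two controls complete the set. One is an independent design at an existing length, with identity to the first near that of shuffled copies, possibly above 50%. It tests for quirks but cannot detect biases in the shared rules. The other carries a stable 20-base-pair stem far from the cap, which should cut output at least tenfold if scanning is required.

After verifying transcript starts, she can plot fluorescence per mRNA. About a twofold loss is plausible, though other reporters may depart from this narrow benchmark. A much sharper drop, plateau or rebound calls for a motif search and same-length redesign. A shallow curve would suggest that scanning is not rate limiting, without distinguishing diffusion from motor-driven movement.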